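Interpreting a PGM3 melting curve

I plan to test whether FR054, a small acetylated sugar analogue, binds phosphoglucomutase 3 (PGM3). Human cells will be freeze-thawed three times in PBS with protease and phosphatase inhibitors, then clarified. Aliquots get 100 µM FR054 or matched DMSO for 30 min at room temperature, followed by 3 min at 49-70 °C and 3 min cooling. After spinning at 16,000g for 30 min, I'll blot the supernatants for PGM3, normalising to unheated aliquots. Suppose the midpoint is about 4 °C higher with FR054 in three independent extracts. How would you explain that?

Your treated and control aliquots share the extract, solvent and heating, so those effects should cancel. Normalising to unheated samples would not cancel a general protection against precipitation, though. Sugars do stabilise proteins this way, but a 4 °C shift typically takes hundreds of millimolar or more. At 100 µM you are over a thousandfold short, and a small acetylated sugar is an unlikely detergent or protein-coating agent.

The other difference is that the extract may process FR054 during the incubation. Esterases can survive freeze-thawing and remove acetyl groups, and PGM3 normally binds phosphorylated sugars. Your inhibitors and the diluted ATP would limit conversion, but a derivative could still contribute. That affects which molecule you name as the ligand more than whether PGM3 is engaged. Indirect stabilisation through altered metabolites is less likely in a dilute extract with little ongoing metabolism.

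I would explain the shift as target engagement: FR054, or a product formed from it, binds folded PGM3 and stabilises it, so more stays soluble on heating. A reproducible 4 °C is good evidence for that, although it gives neither an affinity nor proof of inhibition. Purified PGM3 would tell you whether intact FR054 is itself the ligand.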